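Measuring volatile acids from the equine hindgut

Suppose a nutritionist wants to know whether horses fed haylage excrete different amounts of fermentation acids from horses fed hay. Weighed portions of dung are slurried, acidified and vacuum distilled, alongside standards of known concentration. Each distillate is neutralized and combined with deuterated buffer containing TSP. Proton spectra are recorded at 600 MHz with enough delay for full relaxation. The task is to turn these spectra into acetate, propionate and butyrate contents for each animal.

Whether an integral can be read as a concentration depends on what else reaches the tube. When feces are merely centrifuged, or extracted with methanol and chloroform, a broad signal can remain between 1 and 5 ppm, probably from macromolecules. Each integral then gains the mean height of that signal multiplied by the window width, however sharp the peaks appear. Such samples call for ultrafiltration, or for local-minimum baseline subtraction tuned against ultrafiltered aliquots.

These tubes, however, contain distillates. Proteins and polysaccharides are not volatile and stay in the flask. Ordinary integration is therefore appropriate, and it proceeds as follows.

First, phase each spectrum, apply the routine baseline adjustment and set TSP to 0 ppm.

Second, integrate TSP and the methyl signals of acetate near 1.92 ppm, propionate near 1.06 ppm and butyrate near 0.90 ppm. Keep the limits consistent among horses. Where minor acids such as isobutyrate or valerate overlap a target, fit the multiplets to separate them.

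Third, calculate the concentration in the tube as C = C(TSP) × [A(acid)/A(TSP)] × (9/3), where A is the area. The last factor reflects the nine protons of TSP and the three of each methyl group.

Fourth, multiply by the dilution factor and the distillate volume, and divide by the mass of dung.

Fifth, divide by the fractional recovery of the corresponding distilled standard, since the acids need not distill equally well.

Finally, compare the diets, treating each horse as one replicate and using the same preparation throughout.

Adding a local-minimum subtraction would bring no benefit here. There is no macromolecular signal for it to remove, and a narrow search width could cut into the real peaks.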